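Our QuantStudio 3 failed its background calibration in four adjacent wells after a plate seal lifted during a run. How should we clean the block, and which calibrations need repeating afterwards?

Clean the four wells with deionised water first, then repeat only the background calibration. Dried reaction mix is the likely cause. To confirm, rotate the background plate 180 degrees and rerun it. If the same block positions fail, the contamination is in the instrument, whereas failures that move mean a dirty plate.

Expose the block as described in the maintenance guide, with the instrument off, unplugged and cooled for at least 15 minutes. Wearing powder-free gloves, pipette a little water up and down in the affected wells and their neighbours, remove it, and scrub with lint-free swabs. Let them dry fully, then retest.

If they still fail, repeat with 95% ethanol, followed by a water rinse. Keep 10% bleach as a last resort and rinse it out thoroughly, because it corrodes the block. Persistent signal may be residue on the heated cover or optics, which warrants a service call.

Once background passes, you can resume work. ROI/uniformity and dye calibrations only need repeating if they are due or servicing requires it, in which case the order is ROI/uniformity, background, then dyes. Before risking precious samples, run an identical reaction in the cleaned wells and a few distant ones, pressing the seal down firmly around the edges, and check that the Cts agree.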